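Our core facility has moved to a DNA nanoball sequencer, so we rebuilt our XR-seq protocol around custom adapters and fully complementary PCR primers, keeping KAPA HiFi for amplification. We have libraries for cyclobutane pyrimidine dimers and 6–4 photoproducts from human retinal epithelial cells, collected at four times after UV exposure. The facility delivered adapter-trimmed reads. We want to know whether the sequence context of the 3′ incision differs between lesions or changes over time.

These reads arise when excised fragments are ligated, copied from primers directed at the adapters, and trimmed wherever adapter sequence appears. A fragment that escaped 3′ ligation may also be copied if part of its insert resembles the adapter's opening bases. That part is then trimmed away and turns up in the genomic flank, where a direct tally would mistake it for cutting preference. The error begins in PCR, so changing sequencers does not prevent it. The signature follows the adapter, so we will screen each library for our custom adapter's own bases.

1. Alignment will permit mismatches. Length boundaries will fall where read count multiplied by peak positional dipyrimidine frequency drops steeply, probably near 22 and 30 nucleotides.
2. The three genomic bases following each 3′ end will be extracted in the read's orientation.
3. For each length, enrichment will equal the fraction matching the adapter's opening triplet divided by the product of its three background base frequencies.
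4. Where enrichment is present and greatest in short reads, matching reads will be discarded across all lengths. Their original ends cannot be reconstructed. If our adapter shows no enrichment, no filter will be used.
5. Matches limited to two bases will be inspected but retained, as excluding them would waste many authentic reads. Residual motifs resembling the adapter will be flagged as suspect.
6. Background positions will undergo the identical exclusion, so that losing about 1–2% of true cuts is not read as biology.
7. In dimer libraries, reads with a single cytosine-to-thymine mismatch and no others will locate the lesion, expected mostly 4–10 nucleotides from the 3′ end. Plotted by length, any short-read excess at 1–3 nucleotides should decline with filtering. This check does not apply to 6–4 photoproducts.

Lesions and time points will be compared only afterward, because unequal mispriming among libraries could resemble a biological difference.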